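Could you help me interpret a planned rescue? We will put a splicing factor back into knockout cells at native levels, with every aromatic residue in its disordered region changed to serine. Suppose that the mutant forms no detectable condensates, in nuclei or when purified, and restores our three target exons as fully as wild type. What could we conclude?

So broad a substitution invites caution, because one alteration can disable several jobs, and the whole loss then gets blamed on the intended one. In TDP43, replacing all aromatics outside the conserved helix also removes two tryptophans that support splicing, whereas changing only phenylalanines blocks condensation and largely spares splicing.

That mistake needs a loss of function to misattribute, however, and your supposed result has none. Whatever else the substitutions damaged, enough survived to do the work. Go ahead with the mutant as designed. If it rescues fully, conclude that detectable condensation is not required for splicing these three exons in these cells.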